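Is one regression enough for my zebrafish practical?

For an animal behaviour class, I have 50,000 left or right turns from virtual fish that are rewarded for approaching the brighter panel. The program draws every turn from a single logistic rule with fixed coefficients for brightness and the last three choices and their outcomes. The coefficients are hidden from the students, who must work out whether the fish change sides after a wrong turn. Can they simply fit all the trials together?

Your fish use one fixed rule on every trial, so yes, they can. Live animals often slip into bouts of ignoring the cue and repeating a side. Those bouts are rich in errors and can flip a pooled estimate from switching to repeating, which is why one would separate them with a latent-state model. Your program has no such bouts to find. Have the students fit an ordinary logistic regression on brightness and three lags each of rewarded and unrewarded turns, coding right positive. Negative weights on unrewarded turns mean switching.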